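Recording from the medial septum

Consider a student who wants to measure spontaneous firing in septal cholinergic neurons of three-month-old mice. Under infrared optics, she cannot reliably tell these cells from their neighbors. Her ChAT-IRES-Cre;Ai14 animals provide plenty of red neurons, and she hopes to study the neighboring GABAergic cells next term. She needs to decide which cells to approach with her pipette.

Fluorescence in a cross records Cre expression at any age, whereas Cre-dependent AAV reports activity after injection. For basal forebrain ChAT labeling, both are usually specific: crosses approach 100%, and adult virus reaches roughly 90% or more.

Color alone is insufficient, however, because laboratories and mice vary. With either approach, she should immunostain and confirm that at least 95% of labeled septal cells contain ChAT. If hers pass, she can keep the cross.

For Vgat-IRES-Cre, a cross can also mark most cholinergic neurons. She should instead inject adults with about 30 nl of virus and patch after four weeks.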